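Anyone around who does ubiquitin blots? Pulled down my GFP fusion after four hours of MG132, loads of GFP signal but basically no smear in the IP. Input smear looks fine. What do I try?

Try a denaturing lysis with fresh NEM first. Deubiquitinases can strip your protein during the IP even when the input looks fine, and MG132 won't stop them.

1. Lyse in 1% SDS with 20 mM NEM, heat at 95°C for ten minutes, sonicate and dilute tenfold in Triton buffer with NEM. Use an antibody that binds denatured GFP, as nanobody beads may not. With those, use cold RIPA plus NEM and bind for an hour.

2. Check the pellet from your usual lysis for GFP. Ubiquitinated protein often becomes insoluble after MG132, and hot SDS should recover much of it.

3. Scale up to 1 to 2 mg of lysate, since very little may be modified. Elute in hot sample buffer, wet transfer the whole gel and probe with a pan-ubiquitin antibody before anti-GFP.

To test for loss quickly, blot your usual post-IP supernatant beside lysate boiled immediately. A faded smear points to deubiquitinases.

If it's still blank, coexpress His-ubiquitin, pull down on nickel in 6 M guanidine and blot for GFP, with GFP-only and no-His-ubiquitin controls. Wash into urea before eluting, because guanidine precipitates SDS. If that's negative too, run a cycloheximide chase, as your fusion may simply be stable or need a stimulus.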